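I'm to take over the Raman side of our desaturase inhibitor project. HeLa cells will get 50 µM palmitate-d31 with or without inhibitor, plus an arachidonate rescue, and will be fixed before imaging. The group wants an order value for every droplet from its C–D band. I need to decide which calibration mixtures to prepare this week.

Diluting our labeled acid in oleic acid is tempting, since the band changes with the proportions. But no proportion matches palmitate-loaded droplets in these cells, perhaps because the acids mix incompletely.

DOPC/DPPC-d62 phospholipid mixtures at 0–8 cover nearly everything I should see, with palmitate-only droplets sitting close to pure DPPC-d62. I'll dry those and compare them with my most saturated condition and the rescue at our imaging temperature. Provided both agree, I'll use fitted ratio as my order value and call anything past the endpoints out of range.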